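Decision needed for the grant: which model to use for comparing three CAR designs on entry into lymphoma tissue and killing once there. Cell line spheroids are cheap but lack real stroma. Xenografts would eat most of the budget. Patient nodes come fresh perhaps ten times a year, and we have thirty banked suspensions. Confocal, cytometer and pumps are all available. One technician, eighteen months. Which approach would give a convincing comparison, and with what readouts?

I'd use fresh patient tissue for the decisive comparison, supported by spheroids from your banked suspensions. Tissue retains the stroma needed to test entry, while the bank provides numbers and a fallback. Skip xenografts unless you need systemic trafficking or persistence.

Allow four months for setup, then aim for fifteen banked samples and eight fresh nodes. Test all three CARs and untransduced cells on every specimen, matching T cell donor and CAR-positive dose, with patients as your replicates.

Pilot perfusing 3 mm pieces in 0.5% agarose, which preserves lymphocyte numbers and viability better than collagen sponges. Circulating CAR cells still enter and kill, but entry is sparse, so check you can count enough to rank designs. If not, or if perfusion overloads your technician, use static 300 to 400 µm slices.

Measure CAR cell density and depth by confocal, at 24 hours for slices or 48 for sectioned pieces. At 48 to 72 hours, count surviving tumor by cytometry with beads, using markers other than the CAR target, and measure interferon gamma.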